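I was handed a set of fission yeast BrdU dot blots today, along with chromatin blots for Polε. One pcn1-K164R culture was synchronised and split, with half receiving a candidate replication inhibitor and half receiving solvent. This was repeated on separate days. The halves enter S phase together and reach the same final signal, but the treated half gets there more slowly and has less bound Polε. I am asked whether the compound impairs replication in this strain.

Does the allele complicate this? It would if I were comparing it with wild type to infer what PCNA modification does. K164R seems partly defective in itself: rad18Δ doesn't reproduce its bulk slowing, and neither rad18Δ nor pli1Δ reproduces its Polε loss. Losing ubiquitylation more subtly delays late regions, lowers loaded PCNA and leaves gaps. Reports vary, so I would check those deletions before making such a claim.

But both halves carry the same allele, and only the compound differs. I'll compare treated with solvent, paired by day, and report the effect for this strain.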